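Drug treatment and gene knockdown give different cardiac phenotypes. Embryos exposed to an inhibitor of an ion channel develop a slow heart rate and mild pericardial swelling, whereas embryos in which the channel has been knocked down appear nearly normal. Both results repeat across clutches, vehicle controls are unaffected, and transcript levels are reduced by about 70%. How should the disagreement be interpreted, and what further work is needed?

The likeliest explanation is incomplete knockdown, since the remaining 30% of transcript may supply enough channel. However, bradycardia and edema are also common off-target effects, so neither result is decisive. I would test these possibilities in order:

1. Residual channel may be sufficient. Compare drug dose-response curves in knockdown and control embryos, as greater sensitivity after knockdown supports an on-target effect. Measure protein or current too, since maternal protein can persist.
2. The drug may act elsewhere. Try a structurally unrelated inhibitor and check for QT-like prolongation or 2:1 block, which suggests ERG inhibition. If its potency is known only from mammals, test it on your species' channel in oocytes. The IKs blocker JNJ303, for example, barely blocks the zebrafish channel.
3. A paralog may compensate. Measure its expression and knock down both genes.

If doubt remains, treat a null mutant. A normal mutant that still responds shows that the drug has another target. Keep stage and temperature matched throughout.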